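Error bars cover only what changes between repeats. When brain responses to sound are matched to layers of a neural network, the winning layer holds across listeners but shifts with the comparison metric, because one metric reweights features and another doesn't.

When survival curves are used to decide whether a treatment slows aging, a highly significant answer may fail in fresh animals. Probably the curve's two parameters offset each other as housing and feeding alter death times. In each case, something influential stayed constant.

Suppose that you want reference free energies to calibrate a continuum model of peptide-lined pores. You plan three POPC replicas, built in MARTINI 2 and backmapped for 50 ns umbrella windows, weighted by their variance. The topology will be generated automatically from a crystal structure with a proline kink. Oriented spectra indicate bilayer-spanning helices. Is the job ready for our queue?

We would ask for one edit. Your weights measure scatter under a single topology, and an offset common to all replicas produces no scatter. The automatic assignment occupies the place of the metric or cohort. If it marks the kink as a turn, peptides can become stuck in U shapes that carry over into the atomistic windows. Apparently converged values, tens of kJ/mol too high, would then be built into your continuum model.

Unlike the imaging researchers, you have independent grounds for choosing. Override the assignment with a continuous helix, as your spectra support. Outcomes elsewhere have been mixed, so please count spanning and U-shaped peptides before and after backmapping. If your allocation permits, calibrate separately against a hinged preparation to see how far your parameters move, bearing in mind that lower energies aren't automatically correct.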